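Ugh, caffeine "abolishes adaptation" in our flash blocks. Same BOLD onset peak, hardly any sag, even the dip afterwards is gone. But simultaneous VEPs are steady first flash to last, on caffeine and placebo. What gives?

My bet is that caffeine has shrunk the undershoot, and the placebo sag was never neural adaptation. Your VEPs show no adaptation to abolish. Each flash's undershoot subtracts from the responses to later flashes, lowering the plateau while largely sparing the onset peak. Weaken it and the sag and dip go together.

The change is probably vascular. Caffeine blocks adenosine receptors, constricts vessels and typically cuts resting flow by 20 to 30%. In one standard account, the undershoot reflects slowly recovering venous volume, which higher tone could limit. Altered flow dynamics or coupling to oxygen use could do the same, and a matching onset peak doesn't rule out either.

The runner-up is neural activity that the VEP misses, such as post-flash suppression, since it only captures the phase-locked response. Placebo participants may also drift off within blocks, especially habitual coffee drinkers in withdrawal. Check alpha power, and gamma if it's usable, during and after the blocks in your existing EEG. If those time courses match across sessions, the vascular account gets stronger. If they track the sag, add a fixation task and account for usual intake.

Also check the analysis. Plot percent signal change from one independently defined V1 region with only linear detrending, because separately thresholded regions can sample different vessels. If rests are under about 30 s, the previous undershoot can contaminate your baseline too. Then compare late-to-early ratios for BOLD and VEP within each person, testing whether caffeine changes one more than the other.

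Ratios don't remove accumulated undershoot, so also measure the dip 6 to 10 s after the block. Convolve your flash train with a response that never adapts, varying only its undershoot to match each session's dip. If the difference in sag appears, undershoot could explain it, though other models may fit too.

To pin down the mechanism, run simultaneous ASL and BOLD with rests of about 60 s, recording end-tidal CO2 since caffeine can alter breathing. Steady flow under a sagging placebo BOLD signal points to venous volume or oxygen metabolism, whereas sagging flow with steady EEG points to flow regulation. Without ASL, you can still report that caffeine reduces the BOLD sag and undershoot with no detectable change in VEP adaptation.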